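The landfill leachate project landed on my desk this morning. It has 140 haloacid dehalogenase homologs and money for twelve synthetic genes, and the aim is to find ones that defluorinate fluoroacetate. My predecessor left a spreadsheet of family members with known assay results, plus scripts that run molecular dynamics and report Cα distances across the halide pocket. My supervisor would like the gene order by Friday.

Whether these enzymes defluorinate is decided partly outside the active site, notably by the C-terminus. Pocket distances don't sort them, and neither do clades, so those scripts can wait. What I need is the spreadsheet. I'll align its positives and negatives with my candidates, tails intact, one-hot encode the positions that differ, and fit a random forest. Provided it holds up on clusters it hasn't seen, I'll order nine varied favorites and three long shots. This approach has a short track record, so our own fluoride assays get the last word.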